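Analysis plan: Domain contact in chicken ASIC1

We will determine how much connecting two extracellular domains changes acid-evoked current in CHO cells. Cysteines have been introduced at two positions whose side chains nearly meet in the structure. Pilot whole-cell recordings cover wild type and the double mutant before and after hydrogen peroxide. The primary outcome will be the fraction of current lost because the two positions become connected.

The pilot comparison will not supply the primary outcome. Peroxide can inhibit strongly through an individual engineered cysteine in a manner DTT does not reverse. Wild type lacks that cysteine, so using it as the sole reference can overstate linking. We will therefore include both single mutants and evaluate brief, dilute copper, which can link a pair without depressing control currents.

All four constructs will undergo each procedure.

1. Cells will receive 10 mM DTT alone for two to five minutes. A response unique to the double mutant will suggest spontaneous bonding, in which case reduction and washing will precede oxidation.
2. Fresh cells will receive 1 µM copper sulfate for about 40 seconds. Wild type will be examined first, since some related channels are inhibited at this concentration.
3. After washing, those cells will receive 10 mM DTT for one minute. We will accept linking if the change is specific to the double mutant, persists after washout and reverses with DTT.
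4. Separate cells will receive 0.045% peroxide for three minutes, wash solution for one and DTT for two. DTT-resistant loss in a single mutant beyond that in wild type will be classified as a side reaction.
5. The reagent that changes the controls least will provide the primary estimate. Peroxide will remain eligible if both single mutants resemble wild type.

We define R as blocker-sensitive, acid-evoked current after treatment divided by its pretreatment value. Assuming independence, we will calculate:

R_expected = R_single1 × R_single2 / R_wildtype

Inhibition from linking = 1 − R_double / R_expected

Competition between linking and side oxidation makes this adjustment approximate, so any large correction will be checked against the other reagent.

Conclusions will concern whole-cell current, because per-channel inhibition also depends on the proportions linked before and after treatment. We will not claim a disulfide from copper data alone, since DTT could also remove a bridging copper ion. Both the copper conditions and the evidence for peroxide bias come from one mouse ENaC pair, and our controls will determine whether they apply here.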